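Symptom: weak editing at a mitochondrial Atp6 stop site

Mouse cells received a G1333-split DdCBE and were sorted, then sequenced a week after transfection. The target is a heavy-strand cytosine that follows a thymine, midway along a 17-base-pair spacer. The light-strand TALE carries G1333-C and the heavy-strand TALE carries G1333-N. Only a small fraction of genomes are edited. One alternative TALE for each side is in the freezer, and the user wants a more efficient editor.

Most people would try the spare TALEs first, and that is the right move here. Orientation becomes the suspect when G1333-C sits on the TALE recognizing the strand that carries a central target cytosine. In this construct it is already on the opposite strand's TALE, so there is no reversed assignment to correct. Keep the halves as they are and compare all four TALE pairings, since binding position and spacer length affect activity. Sequence the whole mitochondrial genome from sorted cells, and choose an efficient pair with little editing elsewhere.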